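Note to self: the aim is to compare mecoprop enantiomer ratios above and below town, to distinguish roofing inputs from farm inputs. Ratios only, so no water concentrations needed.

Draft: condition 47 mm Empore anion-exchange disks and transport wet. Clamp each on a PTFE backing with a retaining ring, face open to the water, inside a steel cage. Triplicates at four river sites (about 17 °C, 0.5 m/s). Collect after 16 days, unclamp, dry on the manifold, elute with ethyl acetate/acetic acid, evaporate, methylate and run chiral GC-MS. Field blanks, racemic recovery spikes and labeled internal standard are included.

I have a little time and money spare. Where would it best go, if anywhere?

Measuring only ratios removes most of the usual difficulties of passive sampling. Enantiomers diffuse and bind to an achiral sorbent identically, so differences in flow, competing anions and incomplete recovery affect the amount collected without changing its composition. Uptake calibration would buy nothing. The racemic spikes will reveal unequal analytical response, the blanks cover contamination, and triplicates are reasonable for estimating scatter.

Microbes, however, can distinguish the enantiomers. A bare disk facing river water at 17 °C for 16 days is likely to collect silt and grow a biofilm directly on the material holding the mecoprop. Bacteria can degrade one enantiomer faster than the other, shifting the ratio after capture. Binding to the exchanger may offer some protection, so this is a risk rather than a certainty. But the distinction between roughly racemic roofing inputs and R-enriched farm inputs rests entirely on that ratio, and microbial communities may differ above and below town, especially if there is a sewage outfall. Triplicates could share the same bias, and neither blanks nor laboratory spikes would expose it.

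A 0.2 µm polyethersulfone membrane over each disk would keep silt and most bacteria off the sorbent, and it can be discarded with its biofilm at collection. It would also protect against abrasion at 0.5 m/s. The cost is slower uptake and smaller peaks, a reasonable trade for a more trustworthy ratio.

Spend the money on those membranes, and use the spare time to deploy one extra covered disk per site, preloaded with racemic labeled mecoprop distinguishable from your internal standard. If it comes back racemic, interpret the native ratios as representative of the river. If it shifts beyond analytical scatter, repeat the affected sites with a shorter deployment before assigning sources.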